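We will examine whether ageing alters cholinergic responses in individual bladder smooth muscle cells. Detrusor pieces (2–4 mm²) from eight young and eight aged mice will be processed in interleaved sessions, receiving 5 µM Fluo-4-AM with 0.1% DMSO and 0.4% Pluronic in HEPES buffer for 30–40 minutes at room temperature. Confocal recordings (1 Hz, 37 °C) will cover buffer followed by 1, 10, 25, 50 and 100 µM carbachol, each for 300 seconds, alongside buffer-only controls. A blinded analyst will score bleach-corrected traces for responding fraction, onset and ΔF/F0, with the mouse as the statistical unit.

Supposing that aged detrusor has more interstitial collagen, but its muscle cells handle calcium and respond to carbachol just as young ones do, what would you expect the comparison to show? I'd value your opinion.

Fluo-4-AM diffuses into tissue and crosses cell membranes, after which esterases release the calcium-sensitive dye and trap it inside. Carbachol raises calcium in detrusor cells mainly through M3 receptors, by both store release and calcium entry. Resting and stimulated fluorescence both scale with the amount of dye, so background-subtracted ΔF/F0 largely cancels differences in brightness.

Could extra collagen reduce loading enough to mimic an age effect? The dye also buffers calcium, which normalisation does not correct, so lightly loaded cells can give somewhat sharper transients. To change this comparison, however, loading would have to differ substantially and consistently with age, at dye levels that appreciably blunt the response. That is unlikely here. Interstitial collagen is a hydrated mesh that small molecules pass through, and confocal imaging samples the accessible cells near the surface in both groups. The loading conditions are ordinary, and modest buffering differences matter much more for brief, local events than for whole-cell responses sampled once a second during five minutes of stimulation. Cell-to-cell variation in uptake will mainly add scatter, which is reduced by averaging within each mouse.

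I would therefore expect no systematic difference between young and aged mice in responding fraction, onset or ΔF/F0. Both groups should respond to carbachol, probably with many cells already active at 1 µM, and responses should level off or decline at the higher concentrations as signalling saturates, receptors desensitise and stores run down. Buffer-only controls should show only background spontaneous activity.

Interleaved sessions, blinded scoring and treating the mouse as the unit make this a sound comparison. Report the age differences with confidence intervals, since eight mice per group will not give identical means. Extra collagen could stiffen the bladder wall, but under your assumption the cells' calcium responses should look much the same.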